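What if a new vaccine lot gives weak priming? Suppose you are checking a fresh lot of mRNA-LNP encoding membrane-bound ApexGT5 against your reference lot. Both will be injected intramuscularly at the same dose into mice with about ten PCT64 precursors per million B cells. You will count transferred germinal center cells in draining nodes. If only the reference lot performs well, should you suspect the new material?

Yes. Intramuscular delivery hides activity in these mice when the immunogen is soluble ApexGT5 protein in Sigma adjuvant, which does prime intraperitoneally. Both of your lots are mRNA-LNP encoding the membrane-bound trimer, a format that primes well in muscle, so an intraperitoneal group is unnecessary. Keep the route, dose and sampled nodes identical. If the reference responds and the fresh lot does not, confirm the dosing and cell transfer, then hold that lot and check its RNA integrity and encapsulation.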